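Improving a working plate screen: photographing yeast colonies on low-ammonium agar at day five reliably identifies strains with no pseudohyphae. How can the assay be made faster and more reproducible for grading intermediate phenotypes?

Standardise colony spacing first, because neighbours compete for nitrogen. Aim for 30 to 50 colonies per plate from washed cultures at matched density, on 25 ml plates made with one lot of washed agar and dried equally. Include wild-type, negative and intermediate controls in every batch.

For speed, photograph with fixed settings and use a Fiji macro to measure the area outside the colony core relative to core area. Score about 20 colonies from each of three independent cultures, normalise to wild type and treat cultures as your replicates.

Image one pilot daily from days two to five, then adopt the earliest day that separates your controls. Keep day five for borderline strains, to distinguish delayed from weak filamentation. For hundreds of strains, pin a spaced grid first and retest candidates as single colonies.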